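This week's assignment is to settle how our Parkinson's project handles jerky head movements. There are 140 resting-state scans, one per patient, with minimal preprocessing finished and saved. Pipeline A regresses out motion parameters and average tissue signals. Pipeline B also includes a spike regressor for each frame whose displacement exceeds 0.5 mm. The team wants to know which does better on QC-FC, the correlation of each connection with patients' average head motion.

Most people would start by processing the cohort once each way and comparing scores. Having read through the steps, I think that is right.

I would distrust single runs if either branch used ICA-AROMA. Its decomposition begins from a random guess, the consequences persist at group level, and a later DiCER stage enlarges them. I would then need a mean and range from roughly ten complete repetitions. But our threshold flags the same frames every time, and the remaining regressors come straight from saved data. Ten repetitions would give me ten copies.

I will therefore build one connectivity matrix per patient per pipeline, keeping the atlas and patient list identical. From the edgewise correlations with mean framewise displacement, I will take the signed mean and median absolute value. Who we happened to recruit still matters, so I will bootstrap patients in a paired comparison. My recommendation will also weigh distance dependence, retained network structure and the degrees of freedom that the spike regressors cost.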